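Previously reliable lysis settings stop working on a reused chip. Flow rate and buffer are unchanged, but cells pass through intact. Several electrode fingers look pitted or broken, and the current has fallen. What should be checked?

Check electrode continuity first, because the damage is very likely the cause. Broken fingers are disconnected beyond the break, which lowers the current and leaves regions with too little field to lyse cells. Replace the chip, since raising the voltage will only erode the surviving fingers faster.

To confirm it, run a fresh chip with the same buffer, cells, cables and settings. If current and lysis recover, the old chip was at fault. You can also compare their impedances when filled with the same buffer, where lost fingers should give a higher reading. A multimeter is useful for checking dry tracks and contacts, but keep it off wet electrodes because it applies DC.

Next, find out why they eroded. Electrochemical attack is likeliest, so put an oscilloscope across the chip and look for DC offset or unbalanced pulses. Damage mainly on one comb suggests DC, while bubbles during operation suggest electrolysis or overheating. For AC drive, zero the offset and add a series film capacitor, around 1 µF for typical loads at 100 kHz or above. For pulses, use short, charge-balanced biphasic ones. Damage to both combs points more towards too low a frequency or too much current, so raise the frequency or reduce the duty cycle, then recheck lysis. If metal is lifting in flakes, suspect sonication or harsh cleaning.

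If a fresh chip also fails, measure the voltage at its pads under load, inspect the clips and cables, and check the generator's load setting and the buffer's actual conductivity. Protein deposits or trapped air can also lower the current, so an intact chip may recover with enzymatic detergent, a thorough rinse and repriming.

In future, rinse with deionised water after each run and store chips dry. Log each chip's current at a fixed voltage, and inspect or retire it once that drifts by roughly 10 to 20%. If wear remains rapid, switch to platinum or a thicker film.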